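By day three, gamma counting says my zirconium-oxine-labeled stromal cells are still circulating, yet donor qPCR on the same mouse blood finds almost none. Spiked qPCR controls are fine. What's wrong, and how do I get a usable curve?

The qPCR is probably right. Intravenous stromal cells mostly leave the blood within minutes, so your day-three counts are likely to be zirconium released by dying cells.

Spin fresh anticoagulated blood and count the plasma, washed buffy coat and red cells separately. In order of likelihood:

1. Released zirconium is circulating on plasma proteins or debris. Activity in plasma confirms this, and rising bone uptake supports it. Next run, give deferoxamine so the free metal is excreted: 50 mg/kg intramuscularly, 30 minutes before the cells, then three times daily throughout, alternating legs. Get animal approval, keep an unchelated group, and check that live cells retain label in deferoxamine. Also count washed pellets, and reduce release with a lower activity per cell and viability above 90%.
2. Host phagocytes have eaten labeled material. If the buffy coat is hot, sort for mouse CD45 and CD11b and count that fraction. This signal survives washing and may survive chelation.
3. Decay correction is inflating near-background counts. Compare raw counts with blank blood, and count longer.
4. Extraction is losing rare cells. This only applies if you spiked purified DNA, so check with 10 to 10,000 intact cells in blood.

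Build the qPCR curve against those whole-cell standards, using Alu if the donor is human. Sample at about 2, 5, 15 and 30 minutes and 1, 4, 24 and 72 hours, staggering mice and avoiding the injection site. Report cells per mL with a quantification limit, and convert to percent injected dose per gram (100 × cells per gram ÷ cells injected). Trust the gamma curve only if the areas under both curves roughly match, since correlation can hide a large overestimate. If blood is negative even early, check the lungs, where most cells lodge.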